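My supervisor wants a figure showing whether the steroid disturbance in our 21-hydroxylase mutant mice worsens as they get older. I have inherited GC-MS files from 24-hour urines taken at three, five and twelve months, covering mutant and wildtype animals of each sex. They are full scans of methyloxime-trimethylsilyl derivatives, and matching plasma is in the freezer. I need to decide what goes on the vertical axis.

Most people would plot whatever the human library recognizes, probably pregnanediol or tetrahydrocorticosterone. The first is unproven here. The second would inform me only about females, because males lack a detectable peak whatever their genotype.

What I want is trihydroxylated tetrahydroprogesterone, with the added groups tentatively placed at 6, 11 and 16. It separates genotypes in both sexes. Lacking adrenal CYP17A1, the mutants accumulate progesterone, and they hydroxylate it more heavily than human analogy allows for.

I'll extract the predicted ions at m/z 683, 652 and 562 and find the peak enriched over same-sex wildtypes. Because tetrahydrocortisol is isomeric, I'll review its whole spectrum and retention index before choosing ions to integrate. Then I'll plot semiquantitative daily excretion against age, with one panel per sex.

This marker is documented only in one line at about five months, so I'll repeat the full-scan comparison at each age. A trend might also reflect changing metabolism. I won't call it worsening unless plasma progesterone agrees.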